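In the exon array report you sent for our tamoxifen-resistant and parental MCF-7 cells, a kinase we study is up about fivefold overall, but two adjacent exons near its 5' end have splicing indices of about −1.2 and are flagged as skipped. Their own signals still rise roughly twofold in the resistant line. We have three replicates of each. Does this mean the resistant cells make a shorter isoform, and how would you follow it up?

Possibly, but the array doesn't establish it. A twofold rise against fivefold for the gene gives roughly that index, so those exons are increasing but lagging. Two adjacent 5' exons suggest induction from a downstream promoter, although weak or saturated probes can also lag. Pairing PLIER exon estimates with IterPLIER gene estimates can also mimic skipping, because IterPLIER tends to give larger changes. If the report's methods list that pairing, rerun both levels with RMA.

First, plot every exon in each replicate and check whether those two are near background or the ceiling. If upstream exons rise fivefold, skipping is more plausible. If they also lag, suspect an alternative start.

Then run qPCR on those exons and a downstream constitutive region. Equal fold changes would indicate an array artifact. If the difference holds, use RT-PCR from flanking exons for skipping, or 5' RACE for a new start. A western with a C-terminal antibody can show whether the protein is shorter.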